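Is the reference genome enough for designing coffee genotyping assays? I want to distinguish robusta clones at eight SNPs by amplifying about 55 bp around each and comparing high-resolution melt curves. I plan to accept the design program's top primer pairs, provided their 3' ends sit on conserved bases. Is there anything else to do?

Align sequences from your robusta material and keep known variants out of the entire length of both primers. A heterozygote that is also heterozygous beneath a primer, even at its 5' end, can produce a misshapen curve that is difficult to score. This happens in pummelo, so look out for it in coffee. Design spares, and screen about two dozen diverse plants. If a second heterozygote shape appears, withhold those calls and rerun them beside a normal heterozygote and both homozygotes. If it appears again, replace the marker.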